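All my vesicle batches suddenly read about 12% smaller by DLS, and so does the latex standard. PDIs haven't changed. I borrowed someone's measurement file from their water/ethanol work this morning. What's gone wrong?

The borrowed file has almost certainly kept its water/ethanol dispersant settings. DLS calculates size inversely from the viscosity entered, so a value about 14% too high makes everything read 12% small, latex included, without changing the PDI.

Set the dispersant to water (0.89 mPa·s and refractive index 1.33 at 25 °C), check the file's temperature, and rerun the latex. If it's back in specification, just recalculate this morning's records with the correct values, as the raw correlation data are fine. If it's still low, check that the cell temperature matches the viscosity used, since water's 20 °C value applied at 25 °C gives nearly the same error.

Save the corrected method under your own name so theirs stays intact.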